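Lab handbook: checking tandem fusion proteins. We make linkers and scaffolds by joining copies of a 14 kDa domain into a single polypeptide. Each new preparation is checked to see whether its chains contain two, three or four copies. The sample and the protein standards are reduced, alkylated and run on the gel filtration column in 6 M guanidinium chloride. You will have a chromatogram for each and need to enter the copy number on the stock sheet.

Most people would first read the mass from the calibration curve and divide by 14 kDa, and that is correct here. Such division is unsafe for native assemblies, where shape, dissociation or an unexpected disulfide can make a hexamer pass for a tetramer. Those cases need sequence and redox checks and shape-independent masses at several concentrations. In this procedure, both sample and standards are unfolded chains with blocked cysteines, so elution follows chain length.

1. Plot the logarithm of each standard's chain mass against its elution volume. Use chain masses because any oligomeric standards have also come apart.
2. Read the sample's mass from the line. Stay within the range of the standards, since the curve bends near the column's limits.
3. Divide by the repeat mass, allowing for linkers and tags, and round to the nearest integer. The repeats are joined by peptide bonds, so dilution cannot separate them.
4. Enter the result as copies per chain, since that is what a denaturing run measures.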